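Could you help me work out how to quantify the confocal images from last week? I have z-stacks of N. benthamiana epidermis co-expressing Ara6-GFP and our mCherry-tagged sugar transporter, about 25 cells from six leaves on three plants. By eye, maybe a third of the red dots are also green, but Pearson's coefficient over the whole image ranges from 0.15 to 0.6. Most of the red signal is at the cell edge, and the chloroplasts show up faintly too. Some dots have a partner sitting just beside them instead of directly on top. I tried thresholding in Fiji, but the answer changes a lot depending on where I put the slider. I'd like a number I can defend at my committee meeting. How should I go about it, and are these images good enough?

I would count objects and report the percentage of intracellular mCherry puncta that are Ara6-positive, alongside the percentage expected by chance. Whole-image Pearson's mostly reflects your cell edges, chloroplasts and background.

The images are probably usable if the puncta are unsaturated, pixels are around 100 nm, z-steps are about 0.5 µm or less, and channels were captured simultaneously or line by line. Check the metadata, because endosomes move enough between sequential frames to produce your side-by-side pairs.

1. Mask out the cell edge and chloroplasts using one rule throughout, ideally with a chlorophyll channel. Work on stacks, since projections create false overlaps.
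2. Detect spots separately in each channel, using DiAna or TrackMate's LoG detector in Fiji. Start near 0.5 to 0.8 µm diameter, check against a few hand-counted cells, then fix the settings.
3. Measure the distance from each red centre to the nearest green one. Choose a cutoff beforehand, such as 250 nm laterally and within one slice, and score neighbours out to about 600 nm separately as adjacent.
4. Estimate chance overlap by repeatedly randomising spot positions within the cytoplasm. Exclude the vacuole, or chance will look misleadingly low.
5. Repeat with detection thresholds 20% higher and lower to show that the conclusion survives the slider.
6. Plot every cell, but summarise by plant, giving n = 3.

Look at the direction of the offsets too. A consistent shift suggests channel misalignment, which you can correct using multicolour beads, while offsets along cytoplasmic strands suggest movement. Pairs that travel together in a fast time series may be real neighbours, such as TGN beside a multivesicular body.

Reimage if the channels were taken as separate frames or stacks, using line-sequential scanning and single-label controls for bleed-through. Choose dim cells, because Ara6 overexpression can alter endosomes. Otherwise, these data should do for the committee, with two more independent infiltrations before publication.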